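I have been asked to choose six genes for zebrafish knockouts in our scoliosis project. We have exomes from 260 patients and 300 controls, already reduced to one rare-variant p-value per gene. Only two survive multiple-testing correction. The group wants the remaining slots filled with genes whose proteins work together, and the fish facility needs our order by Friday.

Each wrong pick will cost months of breeding. HotNet2 can find connected candidates, but it essentially filters the genes I heat, so my input list largely decides the order.

Heating just our two hits would uncover little and might not run. Heating a hundred could leave me with a module made mostly of bystanders. A bend in the local false discovery rate curve is too unstable to rely on.

I will apply the Benjamini–Hochberg adjustment to all the p-values and retain network genes with q below 0.5. I expect fewer than 20, in which case I will use the 20 best-ranked network genes, significant or not. They get −log p as heat, and the rest get zero.

Next I will list the results at all four edge thresholds, mark the genes that persist, and examine each one's carriers. Even a significant module can contain null members. Our two hits stay under consideration if they turn out to be isolated. If nothing connects, I will tell the group that the network cannot justify four more lines.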